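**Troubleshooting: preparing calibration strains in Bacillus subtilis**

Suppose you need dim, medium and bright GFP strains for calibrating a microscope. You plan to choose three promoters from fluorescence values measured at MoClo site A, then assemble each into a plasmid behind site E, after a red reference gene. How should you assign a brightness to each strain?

Copying the site A values could mislabel your standards. On E. coli plasmids, changing the four-base scar before a promoter can shift expression over tenfold, for reasons still unconfirmed. Neither the effect nor its remedy is established in Bacillus, so compare each reporter in both positions, with the real neighbor, one backbone, triplicates and a blank. If the shifts are too large, insert 36 random bases between each scar and promoter, screen about two 96-well plates per promoter against your target brightness, and retest and sequence matches. Assign values from the finished strains.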